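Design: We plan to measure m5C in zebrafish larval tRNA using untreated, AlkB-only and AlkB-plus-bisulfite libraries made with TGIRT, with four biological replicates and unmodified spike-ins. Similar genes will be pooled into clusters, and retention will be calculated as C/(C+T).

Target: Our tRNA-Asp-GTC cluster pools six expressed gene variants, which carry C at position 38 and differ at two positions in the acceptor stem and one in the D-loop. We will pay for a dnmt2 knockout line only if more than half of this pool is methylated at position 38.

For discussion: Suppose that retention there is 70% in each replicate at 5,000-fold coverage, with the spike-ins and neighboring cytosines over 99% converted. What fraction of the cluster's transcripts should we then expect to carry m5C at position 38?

A retained C tells us that the base resisted bisulfite, so we need to consider whether anything besides m5C could protect position 38. Folded RNA can escape conversion, and unmodified spike-ins alone might not mimic a native tRNA. However, the neighboring cytosines in the same molecules are over 99% converted, which makes structural protection very unlikely to explain 70%. Hydroxymethylcytosine would also survive, but it derives from m5C and we expect it to be minor. AlkB should remove most m3C, which is not expected at this position anyway, and our untreated and AlkB-only libraries would expose its misincorporation signature.

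The errors that hide methylation would not threaten our decision. Harsh bisulfite treatment converts a little m5C, and any oxidation by AlkB as far as formylcytosine would also make it read as T. Both would leave the true fraction somewhat above our estimate. A genomic T cannot be diluting the signal, since all six variants carry C38.

Pooling is also appropriate here. Conversion may erase some differences between the variants, but we do not need to tell them apart, because our criterion concerns the whole pool. We could get 70% from uniform partial methylation or from a mixture of fully methylated and unmethylated variants, and either would meet it.

The remaining issue is whether reads represent transcripts fairly. Methylated molecules might survive treatment or be copied at a different rate, especially if they carry other modifications, and replicates would share that bias. For a true 50% to appear as 70%, though, they would have to be recovered about 2.3 times as efficiently. That seems unlikely for nearly identical sequences, demethylated with AlkB and copied by TGIRT. Sampling error at 5,000 independent reads is under one percentage point, and agreement among four replicates argues against an unusual batch of larvae.

We should therefore expect about 70% of the cluster's transcripts to carry m5C at position 38. The exact figure could be off by several points, but we can be quite confident that it exceeds half. With that result, we should go ahead and pay for the dnmt2 knockout line.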